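Two contacts hold the adhesion protein vinculin folded shut. Weaken just one, and it still fails to form droplets with its partner talin, because the other keeps it closed. Disrupt both, and droplets appear. Either of two supports can seem idle while its partner holds.

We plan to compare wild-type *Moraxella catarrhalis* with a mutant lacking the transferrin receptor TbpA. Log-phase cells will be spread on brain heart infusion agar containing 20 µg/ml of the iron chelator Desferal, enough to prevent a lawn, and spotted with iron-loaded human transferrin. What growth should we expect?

This test removes one component and records only the outcome, which any second route can preserve. TbpA corresponds to the weakened contact, and the transporter CopB to the surviving one, probably by capturing iron that transferrin releases. Expect the mutant to grow like wild type, making an essential receptor look dispensable despite the clean background. Unlike vinculin, this system needs no second mutation, because more chelator stops the bypass.

1. Plate both strains across 10–50 µg/ml Desferal, separately for each iron-carrying protein.
2. Accept only concentrations where the receptor mutant fails and wild type thrives. Expect 30–50 µg/ml for transferrin.
3. Test other knockouts at both ends of that range, since the upper end can make an accessory gene look essential.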